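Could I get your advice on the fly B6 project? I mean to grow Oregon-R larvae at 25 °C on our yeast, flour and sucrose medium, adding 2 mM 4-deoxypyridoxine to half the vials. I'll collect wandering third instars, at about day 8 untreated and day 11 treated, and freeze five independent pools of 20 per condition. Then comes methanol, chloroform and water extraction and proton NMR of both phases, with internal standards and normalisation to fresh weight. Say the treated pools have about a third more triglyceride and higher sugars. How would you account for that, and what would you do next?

The carbon starts in the food, so faster eating could raise both stores. However, larvae developing three days late are more plausibly eating normally or less, and 4-deoxypyridoxine has a direct route to metabolism: once phosphorylated, it competes with pyridoxal phosphate, impairing amino acid use and growth. Carbon not spent on growth can accumulate as fat and sugar. Longer feeding may contribute, but collection at wandering matches the stages, and the delay is itself a treatment effect.

During extraction, triglyceride enters the chloroform and sugars the aqueous phase, while glycogen largely stays behind, with similar recovery expected in both groups. Dividing by fresh weight could exaggerate the rise, but explaining it entirely through water loss would require larvae about 25% lighter with unchanged dry mass, which is unlikely.

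The likeliest account is that B6 antagonism slows growth and shifts metabolism towards fat storage and high sugars. Reduced insulin signalling is a candidate mechanism, though these spectra cannot establish it. The next experiment is rescue with added pyridoxine or pyridoxal phosphate, which should restore both timing and metabolites. Results should also be expressed per larva, alongside a short dye-feeding assay, haemolymph glucose and trehalose, and fat-body phospho-Akt. A third-instar time course would show whether the excess precedes the extra feeding days.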